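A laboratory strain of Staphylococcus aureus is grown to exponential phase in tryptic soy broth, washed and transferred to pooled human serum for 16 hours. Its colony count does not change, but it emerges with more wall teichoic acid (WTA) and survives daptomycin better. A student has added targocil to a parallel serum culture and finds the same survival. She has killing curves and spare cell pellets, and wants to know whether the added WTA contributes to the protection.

Start with what an extract contains. Let B be the WTA per cell in broth and A the amount added in serum. With no division to dilute the wall, serum cells contain S = B + A. If a drug allows a fraction f of that gain, treated cells contain I = B + fA. Rearranging gives

f = (I − B)/(S − B).

Unchanged survival argues against a role for the gain only if f is near zero. A broth MIC contains none of these terms, and growth inhibition cannot reveal drug activity in cells that are not growing. Indeed, the export inhibitor targocil can leave D-alanylated WTA above baseline in serum at 128 µg/ml, for unknown reasons. Thus f must be measured.

1. Using one serum batch, prepare untreated serum cultures and separate cultures with targocil, tarocin A1 (64 µg/ml) or tunicamycin (128 µg/ml) throughout. The last two inhibit the first enzyme, TarO, and can abolish the gain. Require their agreement, since tunicamycin can also inhibit peptidoglycan synthesis.
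2. Collect exponential broth cells to supply B, and confirm by viable counts that every dose is sublethal.
3. Extract WTA from equal cell numbers. Quantify polymer by native polyacrylamide electrophoresis with alcian blue, and D-alanine enzymatically in the same extracts.
4. Calculate f for both readouts. Unless both are near zero, adjust the dose or switch inhibitors.
5. Challenge all groups with daptomycin in serum, including broth-grown cells, to match protein binding.
6. Measure peptidoglycan by dry weight or fluorescent D-amino acid incorporation, since its accumulation can also protect cells.

At f = 0, the cells still contain B. The experiment therefore tests the increase, whereas deleting dltD also removes baseline D-alanylation and can reduce peptidoglycan accumulation.

These starting doses rest on limited evidence. They do not imply that early-step inhibitors always win, so determine f afresh for each strain and medium.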